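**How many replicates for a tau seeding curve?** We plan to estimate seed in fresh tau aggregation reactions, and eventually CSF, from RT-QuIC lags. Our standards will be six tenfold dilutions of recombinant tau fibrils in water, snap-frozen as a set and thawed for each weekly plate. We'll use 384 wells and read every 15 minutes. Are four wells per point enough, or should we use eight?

**Best answer:** Before counting wells, notice that your reference gets a treatment every week that your unknowns never get. Whenever handling alters a reference's potency, all its replicates inherit the same error, and averaging cannot remove it.

With recombinant alpha-synuclein fibrils diluted in water, a single freeze and thaw can markedly shorten lags, and five shorten them further, probably by fragmentation. Weak dilutions move most, while those in CSF show no obvious change. For tau this is only a suspicion, but if it holds, your unknowns will read too low, and increasingly so over the weeks.

Spend the extra wells on complete series given zero, one and five cycles in each diluent. Run them together with unseeded controls, three independent times, and compare slopes as well as lags. If tau is unaffected, the curves within each diluent should coincide. Meanwhile, dilute fresh from single-use concentrate, and choose your replicate number from that scatter. Before moving to CSF, which can either hasten or delay synuclein seeding, spike equal doses into several seed-negative donors' fluid, and regard quantities across donors as approximate.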